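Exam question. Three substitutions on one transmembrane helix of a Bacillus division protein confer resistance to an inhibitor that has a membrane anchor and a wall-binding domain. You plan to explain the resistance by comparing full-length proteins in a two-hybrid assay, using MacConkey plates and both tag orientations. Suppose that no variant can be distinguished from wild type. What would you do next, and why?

Model answer. The comparison uses whole proteins in an artificial setting to represent an event at a particular place in the native cell. A readout so far removed can remain steady when that event has stopped. The cause is unresolved, though excess protein or additional contacts might be involved.

Here the plate colour represents recruitment to the septum. Accepting it would understate any binding defect and encourage an unsupported model in which the target works despite bound inhibitor.

Because helix substitutions can abolish recruitment with no visible effect on the full-length assay, I would test recruitment first. I would replace the native gene with each allele and count marked division rings containing fluorescent inhibitor, verifying the fusion's integrity and abundance.

I would then use truncations and domain swaps to seek a stable segment sufficient for localization. Toxicity is the wrong criterion, since the anchor may localize faintly while inhibiting nothing. That segment would go into the two-hybrid beside the full-length inhibitor, followed by co-immunoprecipitation in Bacillus. I would turn to activation or tolerance only if recruitment persisted or inhibitor-free cells were short.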